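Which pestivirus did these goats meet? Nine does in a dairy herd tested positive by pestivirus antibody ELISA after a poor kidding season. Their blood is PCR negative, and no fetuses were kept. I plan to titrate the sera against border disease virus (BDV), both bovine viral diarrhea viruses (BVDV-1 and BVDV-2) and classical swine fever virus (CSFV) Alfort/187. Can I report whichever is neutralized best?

First add genotype 2 CSFV, preferably both Diepholz and Catalonia01, plus the Italian ovine pestivirus if obtainable. Alfort/187 represents only genotype 1. Sheep infected with that CSFV-related ovine virus can neutralize genotype 2 strongly yet genotype 1 less well than BDV, so your panel could wrongly indicate border disease.

Titrate everything together to endpoint and compare each species' highest titer. If genotype 2 beats BDV and BVDV at least fourfold, suspect a CSFV-related virus and ask the veterinary authority to exclude swine fever. The evidence is limited to sheep, so confirm by sequencing any later abortion material.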